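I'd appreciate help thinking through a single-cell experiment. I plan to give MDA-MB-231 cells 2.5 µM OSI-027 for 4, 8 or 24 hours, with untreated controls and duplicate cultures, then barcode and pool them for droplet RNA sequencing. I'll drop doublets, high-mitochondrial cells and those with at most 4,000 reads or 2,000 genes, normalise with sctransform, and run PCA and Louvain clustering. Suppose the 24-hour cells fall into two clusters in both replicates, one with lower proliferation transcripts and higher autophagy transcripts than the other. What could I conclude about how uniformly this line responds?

Unequal transcript capture can split cells into clusters, so it is worth asking whether it could produce this pattern. Poor capture lowers detection broadly, however, whereas here one programme falls while another rises, as expected from mTOR inhibition. Your filters remove the shallowest cells, sctransform corrects most remaining depth dependence, and pooling gives the samples shared processing. With the same split in both cultures, depth is an unlikely explanation.

You could reasonably conclude that the line is not transcriptionally uniform after 24 hours of OSI-027. Provided the untreated cells lack the same split, it responds unevenly, with one group shifting further towards a low-proliferation, autophagy-associated state than the other.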